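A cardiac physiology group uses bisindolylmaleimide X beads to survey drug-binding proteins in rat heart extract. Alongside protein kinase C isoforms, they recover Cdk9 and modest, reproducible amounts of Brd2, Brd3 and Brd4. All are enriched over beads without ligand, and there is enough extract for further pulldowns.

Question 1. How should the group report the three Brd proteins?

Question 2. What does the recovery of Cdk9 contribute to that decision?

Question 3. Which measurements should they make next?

Answer 1. List all three as putative direct binders, probably through their bromodomains, while noting that indirect capture is not excluded. Kinase inhibitors can occupy acetyl-lysine pockets without carrying an obvious mimic. Ligands as different as VI16743 and bisindolylmaleimide X enrich this trio, the latter more weakly, so modest signals fit. For both ligands, the support so far is enrichment alone.

Answer 2. It contributes little. Calling the proteins Cdk9 passengers is tempting, but the beads can capture that kinase independently. Moreover, only Brd4 among the three has the C-terminal motif that recruits Cdk9-cyclin T. Finding the whole trio favors their shared bromodomains.

Answer 3. They should titrate a BET bromodomain inhibitor and, separately, a selective Cdk9 inhibitor. Direct binders should leave with the former and remain when the latter removes Cdk9. A third titration, with free ligand, gives specificity and an EC50. To correct for depletion, they should repeat the pulldown on the vehicle control's flow-through and calculate, for each protein, apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity).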